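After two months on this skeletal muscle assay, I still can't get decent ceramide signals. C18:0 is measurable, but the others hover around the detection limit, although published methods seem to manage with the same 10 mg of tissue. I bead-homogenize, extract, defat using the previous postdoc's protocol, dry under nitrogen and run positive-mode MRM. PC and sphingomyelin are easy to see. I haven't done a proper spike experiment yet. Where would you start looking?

I'd start with the defatting step. Ceramides are much less polar than PC and sphingomyelin, so a hexane wash or silica cleanup can discard them with the fat while those two survive. C18:0 normally dominates in muscle, so it would be the last one visible. If it's a hexane/methanol partition, check the water content, because even 95% methanol can leave over half the ceramide in the hexane.

Try skipping that step, since 10 mg of trimmed muscle rarely needs it. If you need a partition, try one round with 2 mL hexane and 1 mL methanol containing 2% water, which loses less ceramide and still removes most triglyceride. Alongside, spike equal homogenate aliquots with about 50 pmol of C17:0 or deuterated ceramide before extraction, before defatting, after defatting or just before injection. Include a neat standard and analyze the discarded fraction. The jump in signal between successive spikes locates the loss.

If recovery is good but the final spike is well below the neat standard, you have ion suppression. Lengthen the gradient, or remove glycerolipids with 0.1 M methanolic KOH for an hour at 37 °C, then neutralize and re-extract. That is also my fallback for fatty samples, because ceramides survive it.

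If even the neat standard is weak, check that you're monitoring m/z 264.3, with around 25 to 35 eV collision energy and 5 to 10 mM ammonium formate. Compare protonated and water-loss precursors, since a hot source dehydrates ceramides.

Finally, C24 species dissolve poorly in aqueous solvent, which a C17:0 spike can miss. Redissolve in 100 µL methanol/isopropanol (1:1), sonicate, and make sure your gradient elutes them.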